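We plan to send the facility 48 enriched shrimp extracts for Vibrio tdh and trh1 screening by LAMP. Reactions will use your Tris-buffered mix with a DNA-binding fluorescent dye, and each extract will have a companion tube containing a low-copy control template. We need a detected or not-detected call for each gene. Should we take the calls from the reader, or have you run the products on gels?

Inhibition by shrimp extract is the usual worry, but your companion tubes already check for it.

We also considered whether the signal needs anything beyond amplification, since any additional demand can conceal real positives. That happens in pH-dye LAMP, where the reaction must make enough acid to turn an indicator. One primer set can then amplify unseen in food extract despite working on purified DNA, so each target needs matrix validation or confirmed negatives.

Your dye, however, binds the DNA product itself. There is no pH threshold to cross, and so no product hidden behind one for a gel to uncover. Take the calls from the reader, with your planned controls, and we'll leave the tubes sealed.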